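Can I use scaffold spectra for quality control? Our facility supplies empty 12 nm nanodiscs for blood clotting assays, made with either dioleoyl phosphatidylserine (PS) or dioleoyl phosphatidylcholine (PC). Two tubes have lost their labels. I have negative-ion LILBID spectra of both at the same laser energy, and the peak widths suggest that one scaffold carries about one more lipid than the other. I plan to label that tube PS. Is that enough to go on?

No. PS's charge and hydrogen bonding do not keep extra lipids on the scaffold. Dioleoyl PS, PC and phosphatidylglycerol (PG) give practically the same count, and an unreplicated gap of one or two is a tie. Counts do drop with smaller scaffolds or short saturated PG, while PC remains high across the common chains examined, but neither effect distinguishes your tubes. Extract an aliquot of each and identify the lipid by its mass against known stocks. Count precision is poorly established, so repeat a labelled batch to see your own scatter.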